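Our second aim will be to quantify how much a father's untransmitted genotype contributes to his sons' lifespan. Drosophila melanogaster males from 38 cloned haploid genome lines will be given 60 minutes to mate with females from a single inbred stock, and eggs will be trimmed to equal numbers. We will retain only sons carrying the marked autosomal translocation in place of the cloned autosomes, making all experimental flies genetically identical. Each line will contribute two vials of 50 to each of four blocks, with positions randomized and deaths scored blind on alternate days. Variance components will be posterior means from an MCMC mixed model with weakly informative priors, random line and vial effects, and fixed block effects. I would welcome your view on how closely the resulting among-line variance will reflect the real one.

My first thought is that a variance cannot be negative, so its posterior mean will be positive even if the lines are identical. How large would that floor be? Each line has 400 sons in eight vials. Assuming roughly 12 days for the individual standard deviation and 2 days for vials, a line mean has an error variance of about 0.9 days squared. With 38 lines, I would expect a null estimate of roughly 0.2 days squared, or about 0.1% of total variance. That matters if true line differences have a standard deviation of half a day, but adds little once they reach a day or more.

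Next I wonder about the two vials within a block. If they share parents or rearing cultures, a line-by-block effect could leak into the line term. Four blocks dilute this to roughly a seventh of the interaction variance, and adding a line-by-block term deals with it.

I also ask whether anything else follows the line. Sons get their X from the inbred mother and, with standard cloning, a common Y and translocation, leaving little beyond the tiny fourth chromosome to vary. Brief mating and equal egg numbers limit harassment and density effects. Larval siblings do carry the cloned autosomes, so they could mediate some of the effect, but that concerns the route by which the untransmitted genotype acts, and I would simply avoid claiming a sperm-borne mechanism.

I therefore expect the estimate to reflect the real among-line variance reasonably well, with sampling uncertainty larger than the upward bias. On my rough assumptions, a true variance of 2 days squared would be estimated with a standard error near 0.7. I would proceed, report the credible interval, and refit with line labels permuted among vials within blocks to show the floor, since an interval excluding zero is not itself evidence of an effect.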